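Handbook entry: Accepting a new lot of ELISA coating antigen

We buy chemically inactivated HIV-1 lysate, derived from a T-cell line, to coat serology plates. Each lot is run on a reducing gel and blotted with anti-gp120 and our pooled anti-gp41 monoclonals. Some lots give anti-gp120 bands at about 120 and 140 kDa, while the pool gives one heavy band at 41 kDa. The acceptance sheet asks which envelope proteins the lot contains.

1. Enter "gp120, gp41 and putative gp160" for now. A pool can stain free gp41 heavily while missing precursor, which can migrate at 140 kDa.

2. Probe a duplicate blot with 2F5 at 2 µg/ml, after confirming that the supplier's strain carries its epitope in the gp41 membrane-proximal external region (MPER). This is the main test. Even faint specific staining at 140 kDa, with none at 120, supports precursor.

3. Include uninfected-cell material and a comparable amount of known gp160. The first reveals background, and the second must stain before a blank means anything.

4. Digest denatured, reduced antigen completely with PNGase F and probe for gp120. Glycoforms merge near 60 kDa, whereas precursor leaves another product near 90. Avoid Endo H, which can leave both near 90.

5. Blot with GNA lectin at 2 µg/ml for support, because it favors the precursor's mannose-rich glycans.

6. If the checks agree, record a mixture of cleaved and probable uncleaved Env. Repeat them whenever the strain changes, because evidence for this antibody blind spot is narrow and its cause is unknown.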